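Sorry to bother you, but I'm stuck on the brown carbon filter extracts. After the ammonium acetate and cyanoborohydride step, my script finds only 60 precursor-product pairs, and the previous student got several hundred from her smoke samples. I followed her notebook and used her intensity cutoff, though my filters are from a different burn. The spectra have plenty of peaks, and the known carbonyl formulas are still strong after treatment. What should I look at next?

Check whether the amination worked, because strong surviving carbonyl peaks make low conversion the best bet. They aren't proof, since unreactive isomers share those formulas. React a standard such as vanillin alone and spiked into your extract, and analyze it before and after cleanup.

If both reactions fail, use fresh cyanoborohydride, dry ammonium acetate and dry methanol, at an apparent pH of 6 to 7. If only the spiked one fails, your extract may be too acidic, so adjust the pH. Your filters may also carry more or less material than hers, changing the reagent-to-sample ratio. Both too little and too much reagent can lower labeling of natural organic matter, and smoke may behave similarly, so try a fifth and five times her dose on equal portions of extract. Aromatic ketones in smoke react slowly, so also try 72 hours. If product appears but disappears during cleanup, it is probably escaping the SPE cartridge, and mixed-mode cation exchange should retain it better. Keep any acidification in the hood because of HCN.

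While those react, run her raw data through your script, which should return her count. Confirm that it searches for a gain of 1.0316 Da (for unlabeled reagents) and that you used her ionization mode, as amines show up much better in positive mode. Her absolute cutoff may also discard your weaker products, so try a signal-to-noise threshold of about 5, using untreated extract to estimate false pairs.

If everything passes, 60 may be right for your burn, since fuel and combustion conditions matter considerably. Treating one of her leftover filters alongside yours would settle it.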